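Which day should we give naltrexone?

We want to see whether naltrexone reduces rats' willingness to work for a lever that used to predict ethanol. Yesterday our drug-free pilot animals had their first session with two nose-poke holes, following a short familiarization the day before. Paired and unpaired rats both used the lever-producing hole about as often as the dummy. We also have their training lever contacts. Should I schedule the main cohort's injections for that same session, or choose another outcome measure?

Extend the pilot to about four daily unrewarded tests before deciding, or you might dose when there is no preference to reduce. Ethanol cues may reinforce poking only in certain later sessions, and only in sign-trackers, identifiable from your lever contacts.

Track paired (active − inactive) minus unpaired (active − inactive) across days, also comparing sign-trackers with other paired rats. Cover any emerging window with drug and vehicle groups.

Short familiarization doesn't guarantee early preference, and blaming hole exploration is speculative. Local checking matters because the delay is one laboratory's finding. Food cues elsewhere commonly need one session, without reported habituation.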